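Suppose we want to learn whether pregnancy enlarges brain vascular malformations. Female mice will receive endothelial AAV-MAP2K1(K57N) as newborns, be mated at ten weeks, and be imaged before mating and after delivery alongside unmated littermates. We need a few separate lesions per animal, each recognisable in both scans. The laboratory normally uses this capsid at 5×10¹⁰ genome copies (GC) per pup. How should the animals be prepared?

Each growth measurement requires a distinguishable lesion in a female who survives to the second scan. Now consider how lesions arise. Let N be the number of endothelial cells transduced and p the chance that one founds a lesion. The expected count is roughly N × p. A delivery protocol makes N enormous, so even a small p can crowd the brain. Early deaths then leave a selected group to mate.

For scale, Cre-dependent AAV-PHP.V1-KRAS(G12D), given with tamoxifen to five-day-old Cdh5-CreERT2 mice, yields dozens of lesions and shortens life at only 1×10⁹ GC. A mere 3×10⁷ GC yields about two and permits adult survival, perhaps because newborn endothelium is particularly responsive to mutant KRAS.

We cannot assume the same p for MAP2K1, so we must work back from observed counts. Pilot roughly threefold dilutions from 5×10¹⁰ down to about 1×10⁷ GC, with empty-vector controls and humane endpoints. Count lesions throughout the brain at mating age, and follow survival through the age of the final scan. Prepare the pregnancy cohort at the dose that leaves most females alive with one to three lesions.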